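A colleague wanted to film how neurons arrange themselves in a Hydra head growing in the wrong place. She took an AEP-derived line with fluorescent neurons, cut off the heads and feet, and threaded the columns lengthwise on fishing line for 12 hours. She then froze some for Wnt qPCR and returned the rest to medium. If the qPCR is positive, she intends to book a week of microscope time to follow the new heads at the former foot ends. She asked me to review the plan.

Most people would run the qPCR first and take a rise in Wnt expression as a promise of heads. At 12 hours, however, it confirms only a wound response. Basel, 105 and AEP all upregulate Wnt pathway genes after impalement, but only Basel and 105 go on to form ectopic oral structures. Her reporter may therefore give a convincing signal and nothing to film.

Her procedure also leaves the oral wound in place. That end probably regains its inhibitory ability first and suppresses the other, so even a responsive strain would make few or no aboral heads. I recommended this pilot before any booking.

1. Set up the reporter's parental stock beside Basel, the strain best characterized in this assay.
2. Remove the head and foot immediately before inserting the line.
3. Thread each column lengthwise for 12 hours, withdraw the line, and cut off the oral half. Keep the aboral half.
4. In both stocks, also impale freshly trimmed columns transversely through the middle for 12 hours. The Basel group is the positive control.
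5. Impale intact animals as a negative control, and withdraw the line immediately from another trimmed group to isolate the effect of wound duration.
6. Count ectopic tentacles per animal four days after injury, including everything from lone tentacles to those on complete heads.

If the positive control responds and her stock does not, she should suspect genetic background before her handling. She could then study the neurons by staining fixed Basel animals, using the pilot frequencies to decide how many to prepare.

The evidence for the strain difference is limited and concerns transverse wounds, so AEP's failure after lengthwise threading is an expectation that her pilot will check. None of this implies that her line is unsuitable for filming normal head regeneration.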